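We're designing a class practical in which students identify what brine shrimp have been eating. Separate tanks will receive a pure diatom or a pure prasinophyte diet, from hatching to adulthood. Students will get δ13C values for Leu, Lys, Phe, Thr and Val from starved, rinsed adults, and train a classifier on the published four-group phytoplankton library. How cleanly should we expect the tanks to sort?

Carbon left from an earlier diet is the usual worry, but rearing from hatching makes it negligible.

What limits you is that the students get only some of the variables that made the library work. Unknowns cannot be named reliably when their reference classes coincide, and omitting one variable can be enough to make two coincide. Your shrimp could record their food faithfully and still receive the wrong label, leading students to think that the signature isn't passed on.

Expect unreliable sorting. Your list lacks isoleucine, and that library's diatoms and prasinophytes overlap without it. Lacking lysine would be tolerable, as all four groups then remain distinct. I can't give you an error rate, because none is established. Add Ile to the measurements, and have students centre cultures and shrimp over the same six acids. Beforehand, cross-validate the cultures with and without Ile, recentring each time, and check how often those two groups are exchanged.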